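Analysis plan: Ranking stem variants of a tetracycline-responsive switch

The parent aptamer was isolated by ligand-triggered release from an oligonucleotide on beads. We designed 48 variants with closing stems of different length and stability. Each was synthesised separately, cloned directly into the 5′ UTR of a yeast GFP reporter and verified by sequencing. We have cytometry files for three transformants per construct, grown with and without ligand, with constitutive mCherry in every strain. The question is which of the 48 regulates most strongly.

Candidate coverage. Capture-SELEX removes RNAs whose own folding hides the docking sequence, and these can include the best regulator. When candidates must survive that step, a search for maximum regulation warrants a parallel column selection with extensive screening of late rounds. These variants went straight from synthesis into yeast, so all 48 were measured whether or not they can hybridise. The parent's origin does not affect a ranking within this set. We will use the standard analysis, with no additional selection.

Calculation. We will gate single cells, subtract autofluorescence and divide GFP by mCherry. Fold regulation will be the normalised value without tetracycline divided by the normalised value with it. A reporter lacking the aptamer will reveal any general effect of the drug on fluorescence.

Ranking. Variants will be ordered by the geometric mean of their three transformants. We will report the spread and the ligand-free expression beside each value, because signals near background give unstable ratios.

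Confirmation. The leading variants will be retransformed and compared with the parent for dose response and specificity. The strongest reproducible variant will go forward.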